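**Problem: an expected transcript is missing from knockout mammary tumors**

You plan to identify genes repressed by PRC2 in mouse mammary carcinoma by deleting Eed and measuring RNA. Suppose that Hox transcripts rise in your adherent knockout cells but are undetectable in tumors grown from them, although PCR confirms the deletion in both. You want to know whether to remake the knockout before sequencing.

**Likely cause:** The response probably depends on how the cells are grown. In mouse lung adenocarcinoma, removing Ezh2 increases Hox expression only in monolayers, with tumoroids and tumors keeping it off, while Foxp2 increases throughout. How far this extends to Eed or mammary tissue is unsettled, so let your own tumor cells decide what counts as a target.

**Action:** Keep the knockout. Silent Hox genes do not overturn a verified deletion.

1. Collect wild-type and null cells from adherent cultures, from tumoroids and by fresh sorting from tumors.
2. Measure Foxp2 and several Hox genes by RT-qPCR, calculating the null-to-wild-type ratio within each source.
3. Adopt a gene that goes up in both cultured and sorted cells as your positive control. Foxp2 is the first to try.

Given your tumor readings, expect Hox to stay flat in the sorted cells. On that result, drop it as a control, submit the tumoroids and sorted cells for sequencing, and shortlist the genes upregulated in both.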